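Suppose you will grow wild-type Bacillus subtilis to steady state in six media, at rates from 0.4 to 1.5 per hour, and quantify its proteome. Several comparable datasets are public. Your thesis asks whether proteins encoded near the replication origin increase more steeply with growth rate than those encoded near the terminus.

1. The usual approach plots one experiment's slopes against position. What is wrong with that?

The answer depends on the experiment. Some datasets show a significant decline toward the terminus and others do not. About a third to a half of genes, including those with nearly flat responses, fail to keep one sign across datasets.

2. What should you calculate instead?

Take your data and independent wild-type, steady-state sets, each spanning at least twofold in growth rate, with as many conditions as possible. Map them to one genome and convert to copy fractions. Separately in each, regress ln(fraction) on growth rate, saving slope k and standard error SE. Compare signs, slope spread, and rank and linear trends with position. For genes present in most sets, you can add the weighted average Σ(k/SE²)/Σ(1/SE²), although combining may yield no clear trend in B. subtilis.

3. If only your experiment shows the decline, can you claim it for your six media?

No. Whether such disagreement reflects measurement error or real environmental differences is unresolved. Show every dataset's trend and call yours unconfirmed.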